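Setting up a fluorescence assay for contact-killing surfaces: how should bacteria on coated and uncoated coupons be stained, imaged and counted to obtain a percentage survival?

Stain the bacteria directly on the coupons with SYTO 9 and propidium iodide (PI), without rinsing, since washing can remove live and dead cells unequally.

Use three coupons per surface on each of three days. Apply 10 µL of washed cells at about 10⁸ per mL under an 18 mm coverslip and incubate in a humid chamber for one to two hours. Lift the coverslip, add 10 µL of double-strength stain in saline to give about 5 µM SYTO 9 and 30 µM PI, replace it and leave for 15 minutes in darkness. Include isopropanol-killed cells on both surfaces and a stained, cell-free coating, because coatings can fluoresce, bind dye or quench it.

Image ten predetermined fields per coupon at 60× or 100×, focusing on the surface. Capture green and red separately with fixed, unsaturated exposures.

In Fiji, build one cell mask from both channels and classify each cell by its interior red-to-green ratio, using the controls to set the cutoff. Calculate 100 × green cells / total cells per coupon. Treat this as an upper limit unless extracellular PI staining is common, since damaged cells emptied of nucleic acids can stay PI-negative while SYTO 9 stains their rim. This may not happen in every system, so check both surfaces at high resolution, ideally by structured illumination, and score hollow green rings as damaged.

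Relative survival is 100 × the coated percentage / the uncoated percentage. Report cells per area too, because fully lysed cells disappear.

This estimates membrane integrity, so confirm it by recovering cells from parallel coupons into neutraliser and plating. Plating is also better for kills above about 99%.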